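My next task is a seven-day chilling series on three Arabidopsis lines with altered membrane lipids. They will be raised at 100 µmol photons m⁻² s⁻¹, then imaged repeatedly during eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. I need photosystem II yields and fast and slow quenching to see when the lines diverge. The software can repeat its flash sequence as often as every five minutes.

These traces will come from plants that experience every earlier measurement as well as the cold. Saturating-pulse readings more often than hourly reportedly inhibit chilled Arabidopsis substantially. That is a preliminary observation, with no known cause and no established signature that I could spot in a trace. If I pick five minutes just for resolution, I might credit the lipids with something my protocol did.

Hourly daytime readings are workable under my conditions, though not proven harmless, so I'll build in a check.

1. I'll split each line into matched groups. Both get identical cold and light, but one is spared daytime pulses and dark periods. They must run together, since ΦPSII and Fv/Fm shift between runs even in one chamber.
2. I'll raise the light to 500 and then 800 µmol photons m⁻² s⁻¹, acclimate the plants there for 24 hours at 21 °C, and record one warm baseline day before cooling.
3. Before every dawn, I'll take Fo and Fm in both groups and calculate Fv/Fm = (Fm − Fo)/Fm.
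4. The monitored group gets F′ and Fm′ readings hourly in the light. These give ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1.
5. After each reading, I'll apply two minutes of darkness and another pulse for Fm″. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. Two minutes is said to allow most fast relaxation, and longer darkness reportedly brings its own stress responses.
6. At the end, I'll measure ΦPSII in everything and compare the groups on that, predawn Fv/Fm and growth.

Should the monitored plants fare worse, I'll first try a longer gap and repeat the comparison. Any faster schedule would have to show no penalty in its own test. For this run, the timer goes to 60 minutes.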